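How much can you remove from a molecule before a test stops representing it?

A peptide displayed to T cells can lose potency when the residues leading up to its binding core are cut back to two. The core is untouched, but the lost flank possibly helped to hold it in the presenting protein.

Bcl-xL, purified without its membrane anchor, stays folded yet can stop inhibiting a calcium channel. The anchor possibly orients it at the membrane. Both shortcuts discard support that the activity needs.

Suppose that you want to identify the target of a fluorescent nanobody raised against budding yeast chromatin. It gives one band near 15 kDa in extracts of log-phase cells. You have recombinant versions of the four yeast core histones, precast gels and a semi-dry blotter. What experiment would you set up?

These candidates work as assemblies, and purified parts can lack the contacts or shape needed for binding.

| Role | Peptide | Bcl-xL | Yeast blot |
|---|---|---|---|
| Part tested | Core | Soluble body | One histone |
| Support lost | Flank | Anchor | Partner histone |
| Risk | Weak response | Missed inhibition | Target rejected |

Here the support is a separate chain, so you restore it by mixing. A nanobody can give one band yet bind only H2A–H2B dimers, probably re-formed on the membrane. For your yeast reagent, that is a suspicion to test.

Under the original gel conditions, probe each histone, H2A plus H2B, H3 plus H4, and all four, at 0.5–1 µg per histone. If only a pair reacts, confirm by adding soluble partner to each blotted subunit, and by ELISA against subunits and complexes.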